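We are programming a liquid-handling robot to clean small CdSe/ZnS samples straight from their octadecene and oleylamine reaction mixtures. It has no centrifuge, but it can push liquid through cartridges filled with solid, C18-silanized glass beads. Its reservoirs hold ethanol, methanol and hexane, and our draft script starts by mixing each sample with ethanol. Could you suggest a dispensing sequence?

Change the first solvent to methanol. It leaves the oil undissolved, so the oil coats the beads and holds your dots there. Starting with ethanol removes oil and produces clumps that will not stick by themselves.

Condition with methanol, dispense crude together with methanol, and wash with two flush volumes of methanol, one flush volume being what clears 99.5% of a dye pulse. Only then apply half a flush volume of ethanol, which extracts impurities more strongly, and elute with hexane. Your cartridge format is untested, so confirm retention under ultraviolet light.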